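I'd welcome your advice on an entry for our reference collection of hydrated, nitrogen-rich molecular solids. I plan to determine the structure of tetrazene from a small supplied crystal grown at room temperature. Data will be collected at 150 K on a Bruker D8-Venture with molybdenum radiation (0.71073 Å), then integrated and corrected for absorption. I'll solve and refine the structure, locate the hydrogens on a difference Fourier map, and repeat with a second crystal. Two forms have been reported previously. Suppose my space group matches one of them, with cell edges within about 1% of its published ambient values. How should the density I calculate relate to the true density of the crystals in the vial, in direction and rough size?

Crystallographic density is the mass of the cell contents divided by the cell volume. Cooling leaves the contents, including the water of hydration, unchanged but shrinks the cell. Molecular crystals typically change volume by roughly 1 to 2% per 100 K, with strongly hydrogen-bonded ones towards the lower end, and you are cooling by about 145 K.

With two forms known, it is natural to ask whether cooling could convert your crystal. However, a transition would normally give different symmetry or a distinctly different cell, and rebuilding a hydrogen-bonded network into the other form during rapid cooling is unlikely, especially without cracking or twinning. Your space group and cell match a form known at ambient temperature, with differences of the size expected from ordinary contraction, so it is reasonable to take this as the form in the vial. Even a full 1% shrinkage of every edge reduces the volume by only about 3%.

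Your calculated density, reported as a 150 K value, should therefore be slightly higher than the true room-temperature density, by roughly 1 to 3%.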